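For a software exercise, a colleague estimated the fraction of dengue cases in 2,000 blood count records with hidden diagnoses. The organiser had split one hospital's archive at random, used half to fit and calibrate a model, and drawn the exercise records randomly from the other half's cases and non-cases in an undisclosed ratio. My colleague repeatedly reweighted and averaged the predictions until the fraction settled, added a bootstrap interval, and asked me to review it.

These records arise by sampling from the same case and non-case populations that supplied the model, with only the proportions altered. Her procedure, expectation-maximisation, goes wrong when a new site's patients or instruments change the measurements within those groups. It then mistakes that change for prevalence, and confirmed local diagnoses are needed. Here, random draws from one archive rule out such systematic differences, and the model is calibrated. Her method fits the task, and she should submit the estimate and its interval as planned.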